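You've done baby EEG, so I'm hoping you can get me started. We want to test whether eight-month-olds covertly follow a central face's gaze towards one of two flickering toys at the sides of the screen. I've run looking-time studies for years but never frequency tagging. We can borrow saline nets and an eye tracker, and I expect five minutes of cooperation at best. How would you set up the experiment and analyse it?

I'd use a gaze-contingent cueing task with two identical toys about 10 to 12 degrees either side of the face. Flicker them at high contrast at 10 and 12 Hz on a 120 Hz monitor, just above infant alpha (roughly 6 to 9 Hz), counterbalancing sides. Ask about seizure history, and pilot a few babies to confirm both peaks.

Once the baby fixates, show one second of direct gaze, then three to four seconds of averted gaze, with flicker throughout. Aim for 30 to 40 trials, changing toys and sounds often. Soak the net beforehand, have a second person blow bubbles during fitting, and check timing with a photodiode.

Babies will often look at the toy, so keep only data before the first saccade away from the face. Cut this into one-second segments starting about 300 ms after the cue, requiring perhaps ten clean segments per cued frequency. Average segments aligned to flicker phase, Fourier transform, and subtract neighbouring noise from each tag's amplitude at each electrode, excluding the other tag. Calculate (cued minus uncued)/(cued plus uncued) per frequency, mirror the maps so toy sides match, and average the two. Use the plain difference if amplitudes approach zero.

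Test against zero across the scalp with a cluster-based permutation test (available in FieldTrip or MNE). In adults, attention effects can lie away from the strongest response, even in the other hemisphere. That may not hold in babies, so plot cued, uncued and difference maps.

Expect to lose a third to half of your babies. If pilots rarely hold fixation, shorten trials and keep the face gently animated. First looks give you a fallback measure of overt following.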